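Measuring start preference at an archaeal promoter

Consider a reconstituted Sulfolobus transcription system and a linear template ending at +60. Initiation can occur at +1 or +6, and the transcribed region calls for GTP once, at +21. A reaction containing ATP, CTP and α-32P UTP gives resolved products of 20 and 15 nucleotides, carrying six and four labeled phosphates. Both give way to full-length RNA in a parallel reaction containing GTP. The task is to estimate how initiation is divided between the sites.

Begin by writing down what the template can produce. A chain starting at s and halting before position p has length p − s, which gives 20 nucleotides for the upstream site and 15 for the downstream site.

Withholding a nucleotide does not halt every chain. On some templates, downstream chains that escape the first stop accumulate at a later one and match the upstream product in length. This happens when the stops are as far apart as the starts. The longer band then sets only a ceiling on upstream initiation until its 5′ end has been identified.

This template, however, requires GTP just once. Escaping chains have no later stop and run off at 60 or 55 nucleotides, well clear of both measured bands. The ordinary assignment by size is therefore sound, and γ-labeled reactions are unnecessary.

Measure the two bands within the detector's linear range and remove background. Calling the signals I20 and I15, calculate the upstream fraction as (I20/6)/(I20/6 + I15/4). The remainder belongs to the start at +6.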